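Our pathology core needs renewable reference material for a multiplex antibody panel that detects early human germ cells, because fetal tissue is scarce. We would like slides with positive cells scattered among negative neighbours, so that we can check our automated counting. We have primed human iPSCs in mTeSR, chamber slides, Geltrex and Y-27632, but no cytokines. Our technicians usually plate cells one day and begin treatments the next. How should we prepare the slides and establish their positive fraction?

Have your technicians cover the cells with 4% Geltrex medium two hours after plating. This produces amnion-like cells that induce germ cell fate nearby, giving the mixture you need. A next-day start produces epiblast-like or amniotic cysts without your target cells, so a sound antibody panel could appear to fail. Adjusting density or adding a gel bed will not compensate.

Count all times from seeding.

1. Beforehand, coat the chambers with 1% Geltrex at 37°C for an hour or more.
2. Plate a single-cell suspension at 30,000 cells/cm² in mTeSR plus 10 µM Y-27632, and incubate at 37°C.
3. At hour 2, carefully exchange this for mTeSR with 4% (v/v) Geltrex, prepared cold. Keep 10 µM Y-27632 in it, because the cells are still recovering from dissociation.
4. At hour 24, supply the same mixture without Y-27632, and repeat that feed daily. Keep inhibitors of BMP, WNT and TGF-β/NODAL out of these chambers.
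5. Make a negative reference slide by including 500 nM LDN193189 through hour 48.
6. Fix extra chambers to look for ISL1 at hour 24 and for cells with SOX17 but no ISL1 near hour 36.
7. Fix the batch on day 3. Stain a sister slide with independently validated TFAP2C, SOX17 and NANOG antibodies, as SOX17 also labels endoderm. Report cells carrying all three as a fraction of all cells.

That fraction should be a few percent. For richer slides, continue to day 8, when roughly a fifth of cells should carry both TFAP2C and SOX17. Some mesoderm-like cells are normal.

The timing has been mapped only roughly, so qualify each new line or Geltrex lot using day 3 counts from additions at 2, 12 and 24 hours. Label the slides as early germ cell-like material, since they cannot stand in for mature germ cells.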